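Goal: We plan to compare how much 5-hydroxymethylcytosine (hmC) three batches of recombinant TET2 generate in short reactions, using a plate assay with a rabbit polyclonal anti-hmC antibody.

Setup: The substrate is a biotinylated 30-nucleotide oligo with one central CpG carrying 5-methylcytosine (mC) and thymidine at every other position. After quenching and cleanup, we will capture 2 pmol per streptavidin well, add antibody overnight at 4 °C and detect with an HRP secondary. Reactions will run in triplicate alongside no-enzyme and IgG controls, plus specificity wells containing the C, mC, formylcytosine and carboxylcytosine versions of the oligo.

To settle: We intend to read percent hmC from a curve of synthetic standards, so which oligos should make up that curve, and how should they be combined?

Our substrate has a single modifiable cytosine, so each molecule leaving a short reaction should be either unchanged mC or hmC, with a smaller share oxidized further. We therefore don't need standards carrying different numbers of marks per strand. A mixture of two oligos can reproduce the main products directly.

How we make that mixture matters because of crowding on the plate. Our 2 pmol is about 10¹² molecules on roughly a square centimetre, which puts neighbours around 10 nm apart, and closer on a shared streptavidin. The two arms of an IgG can span about that distance. At high conversion, an antibody can hold two oligos and is more likely to survive washing. At 10% conversion, hmC sites average about 30 nm apart, and at 1% nearly 100 nm, so binding increasingly depends on one arm. We should expect that signal may fall faster than hmC content. The top of the curve may also flatten, since 100 µL of antibody at a typical 1 µg/mL supplies only about 0.7 pmol.

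Neither effect should bias us if standards and samples have the same surface composition. Diluting hmC oligo in buffer alone would omit the mC neighbours, which compete for capture and could contribute appreciable background when they outnumber hmC a hundred to one. Unmodified C is the wrong diluent because TET2 does not produce it. Formylcytosine and carboxylcytosine should be minor at low conversion, and our specificity wells will show whether the antibody sees them, so they can stay out of the curve.

We will use the synthetic hmC and mC versions of our exact biotinylated 30-mer, mixed in solution before capture at a constant 2 pmol total per well. Points at 0, 1, 2.5, 5, 10, 25, 50 and 100% hmC will cover the low range where short reactions should fall. We will read samples from a fitted curve on the same plate without forcing a straight line, and can be quite confident that this compares the three batches fairly.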